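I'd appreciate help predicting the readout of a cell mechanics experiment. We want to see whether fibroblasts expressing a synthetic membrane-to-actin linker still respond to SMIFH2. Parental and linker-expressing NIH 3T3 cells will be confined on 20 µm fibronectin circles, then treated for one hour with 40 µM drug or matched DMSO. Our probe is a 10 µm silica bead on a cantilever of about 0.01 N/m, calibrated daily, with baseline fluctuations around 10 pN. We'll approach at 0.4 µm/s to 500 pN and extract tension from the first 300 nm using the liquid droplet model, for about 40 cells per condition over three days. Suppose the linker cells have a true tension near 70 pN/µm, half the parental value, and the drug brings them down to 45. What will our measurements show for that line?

In the droplet model, force rises linearly with indentation, with a slope set by tension and geometry. Taking a 5 µm bead radius and a cell radius of roughly 10 µm, 70 pN/µm gives roughly 400 pN at 300 nm, and 45 pN/µm gives roughly 250 pN.

Since the linker cells start out soft, could they already be at the instrument's floor, hiding a further drop? That would require forces approaching your 10 pN fluctuations. Even the treated cells give about 25 times that, bending the cantilever by roughly 25 nm, and each fit uses many points collected over most of a second. Both groups also reach 300 nm before the 500 pN trigger. Cell-to-cell variation will dominate the scatter, and if it is roughly 30–40%, 40 cells give a standard error of about 5–6% per mean.

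You should therefore measure about 70 pN/µm with DMSO and about 45 pN/µm with SMIFH2, a clearly resolvable fall of around 35%, showing that the linker line still responds.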